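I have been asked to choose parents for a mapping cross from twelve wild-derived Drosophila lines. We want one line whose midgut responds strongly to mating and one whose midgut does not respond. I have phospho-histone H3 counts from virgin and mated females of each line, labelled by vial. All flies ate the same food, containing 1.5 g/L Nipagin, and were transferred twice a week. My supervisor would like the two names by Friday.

I could rank the mated/virgin ratios and pick the extremes, but a ratio near one has two meanings. Either mating did little, or the virgins' stem cells were already dividing fast.

The second is plausible here. Virgin vials can grow microbial slime on preserved food, probably because no larvae churn the surface. Microbial stress can raise mitoses severalfold, enough to rival mating. We could spend months mapping a response to dirty food. Agreement between vials won't protect us if most are affected.

I will first plot absolute counts, flag apparent nonresponders with high virgin values, and ask whether anyone recorded the food's appearance. Then the candidates need retesting.

1. I will keep virgins at the original density, temperature and transfer interval, looking daily for glossy or sticky film.
2. If it appears, I will double Nipagin to 3 g/L for both groups, match the solvent, and transfer every one or two days, sooner if film persists. That dose rests on bench experience and can alter the microbiota. I need to see clean surfaces, normal survival and normal egg laying in each line.
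3. I will run both groups under the old and new conditions, log surfaces at each transfer, and decide now to exclude slimy vials from the ranking, reporting exclusions by group.
4. I will count mitoses at a fixed time after mating and estimate ratios with vials as replicates. These lines lack a lineage tracer, so I will run esg-ReDDM flies alongside as a husbandry check. Their virgins should have few new enterocytes after a week.

If a line's virgin counts fall and a response emerges, its original null probably reflected husbandry. If both groups stay low, I will check mating success, timing and a known responsive strain. Our nonresponding parent needs a clean baseline and a confidence interval excluding a meaningful increase. Friday's names will be provisional.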